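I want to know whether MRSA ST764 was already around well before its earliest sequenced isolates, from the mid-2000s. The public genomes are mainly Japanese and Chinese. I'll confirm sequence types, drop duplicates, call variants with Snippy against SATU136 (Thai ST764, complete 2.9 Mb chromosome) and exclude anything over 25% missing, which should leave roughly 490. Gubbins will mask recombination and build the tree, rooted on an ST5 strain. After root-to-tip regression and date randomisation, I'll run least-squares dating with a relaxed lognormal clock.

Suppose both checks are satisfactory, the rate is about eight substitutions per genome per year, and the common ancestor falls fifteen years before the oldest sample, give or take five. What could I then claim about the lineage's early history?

My first thought is that I'm comparing mostly Japanese and Chinese genomes with one Thai reference. Would calling errors fall evenly across them? Not exactly, since more distant genomes lose more sites. But members of this young lineage should differ by roughly a few hundred SNPs in 2.9 Mb, so most reads will match perfectly. Regions absent from SATU136 are lost for everyone, shrinking branch lengths and rate together and largely cancelling in the date. Fifteen years represents about 120 substitutions along a lineage, and I can't see mapping bias this slight creating that depth.

The ST5 outgroup differs in another way, because its split from ST764 predates the ancestor I want. I would use it only for rooting, confirm that ST764 forms one clade, and read the date at that clade's base.

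I'm also applying a rate calibrated on recent branches to older ones. Recent branches retain mildly deleterious mutations, so that error needn't cancel. Over a few decades it should be modest, though, and would tend to make the ancestor look too young. The rate, roughly 2.8 × 10⁻⁶ per site per year, is reasonable for S. aureus.

So I would claim that the sampled ST764 genomes share an ancestor around 1990, roughly 1985 to 1995, supporting the lineage's existence a decade or two before its earliest sequenced isolates. Unsampled or extinct branches could make it older. The date alone doesn't establish where it arose, how common it was, or when it acquired methicillin resistance.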